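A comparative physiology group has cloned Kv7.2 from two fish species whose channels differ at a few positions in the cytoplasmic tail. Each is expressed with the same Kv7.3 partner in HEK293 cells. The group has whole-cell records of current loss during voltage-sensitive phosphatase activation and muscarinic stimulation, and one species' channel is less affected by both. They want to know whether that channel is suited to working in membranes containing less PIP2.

Start with what generates the signal. At a saturating voltage, a simple model gives current density J = Aθ, where A combines surface channel density, unitary current and maximal opening, and θ is PIP2 occupancy. At lipid level P,

dθ/dt = kon P(1 − θ) − koff θ.

At rest, θ = P/(P + K), with K = koff/kon. After abrupt depletion, however, decay depends on koff alone. If both constants fall and kon falls further, the channel closes later yet needs more PIP2. That lag could affect phosphatase and receptor assays alike, reversing the ranking in both.

To isolate K, compare steady currents at basal P0 and elevated P1. Provided A is unchanged, it cancels:

F = J1/J0 = (1 + K/P0)/(1 + K/P1).

Because P1 exceeds P0, F increases with K. The procedure follows from this.

1. Express each channel with and without PIP5K, which synthesizes PIP2. Hold channel DNA and subunit ratios fixed.
2. Measure current at +40 mV and divide by capacitance, preserving absolute values.
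3. Divide mean density with PIP5K by mean density without it. Bootstrap the species difference in F, calling it a tie if unresolved.
4. Check surface expression and whether added PIP2 closes any current deficit. Incomplete rescue may reflect differences in A or very weak binding, so leave it unranked. A pore mutant provides a useful control.
5. In separate phosphatase-expressing cells, apply −20 mV for 2 seconds, +100 mV for 10 seconds and −20 mV for at least 30 seconds. Report decay and recovery half-times separately. They also reflect lipid turnover, so their ratio does not yield K.
6. Interpret small F, healthy basal current and slow decay as a lower PIP2 requirement. Large F with fully rescued current indicates a higher requirement, even when decay and recovery are slow.

The reversal has been seen for very few mutants and may not extend to fish. Slow exchange is a hypothesis, and F cannot distinguish binding from gating. Test the conclusion with diC8-PIP2 concentration-response curves in excised patches.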